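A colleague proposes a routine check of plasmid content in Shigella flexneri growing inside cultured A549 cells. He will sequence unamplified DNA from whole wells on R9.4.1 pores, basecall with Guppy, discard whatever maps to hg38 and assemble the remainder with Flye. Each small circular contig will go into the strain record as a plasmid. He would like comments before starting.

Between host removal and assembly, keep only reads bearing 6-methyladenine at a Dam recognition site; one site suffices. This means running Guppy's all-context modification model and retaining its tags. Shigella has Dam and humans don't, so the filter works without a bacterial reference.

As written, the plan will record circles of human repeats as plasmids and leave the chromosome intertwined with the largest plasmid. The marked reads assemble into the actual plasmids and chromosome, although a few chromosomal breaks can persist. With this step added, he should go ahead.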